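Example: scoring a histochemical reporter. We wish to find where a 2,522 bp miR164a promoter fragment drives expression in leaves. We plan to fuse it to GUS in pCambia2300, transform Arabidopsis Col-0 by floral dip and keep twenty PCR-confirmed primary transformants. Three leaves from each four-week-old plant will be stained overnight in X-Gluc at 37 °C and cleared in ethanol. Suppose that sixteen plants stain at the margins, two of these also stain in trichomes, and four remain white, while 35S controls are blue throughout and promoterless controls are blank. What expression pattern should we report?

Let's start with what differs among our plants besides the promoter they share. Each primary transformant from floral dip is essentially an independent insertion, so neighbouring enhancers or chromatin could shape its staining. For that to explain the margins, though, sixteen separate insertions would have to land near elements giving the same pattern, while the promoterless controls picked up none. That is very unlikely. Position or copy number can readily explain the two plants with trichome staining, and silencing or incomplete inserts can explain the four white ones.

Next we ask whether the controls match our construct. The 35S enhancer driving the selection marker in pCambia2300 can influence a nearby promoter, and it would be shared by every line. However, blank promoterless controls argue against the vector producing the signal itself, and we would expect that enhancer to give broad or vascular staining rather than a consistent rim.

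Could the margins simply be where X-Gluc gets in? The 35S leaves are blue throughout after the same treatment, so substrate reaches the interior. Such a strong promoter could mask somewhat uneven penetration, meaning that we cannot exclude weak expression in the blade, but an overnight incubation makes access an unlikely explanation for the whole pattern.

We should report that the 2,522 bp fragment drives expression at the leaf margins of four-week-old plants, in 16 of 20 independent transformants, which is every plant that stained. We should note the four unstained plants and list trichome staining as an occasional, probably insertion-dependent observation in two of the sixteen.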